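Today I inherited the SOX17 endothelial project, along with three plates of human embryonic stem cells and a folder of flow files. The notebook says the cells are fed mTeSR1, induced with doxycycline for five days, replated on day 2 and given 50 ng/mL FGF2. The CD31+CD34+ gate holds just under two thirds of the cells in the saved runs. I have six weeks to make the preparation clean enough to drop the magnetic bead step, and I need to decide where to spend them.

My instinct is to double the FGF2, but I am already past its plateau. What nobody has varied is the medium before day 0. Cells accustomed to albumin-free E8 can reach about 90% double-positive, so that is where my time should go. I will start E8 at the next split, allow three passages, and then induce exactly as before. I can't assume that an effect seen in a single line will transfer, so I will run mTeSR1 cells alongside and stain both sets on the same day.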